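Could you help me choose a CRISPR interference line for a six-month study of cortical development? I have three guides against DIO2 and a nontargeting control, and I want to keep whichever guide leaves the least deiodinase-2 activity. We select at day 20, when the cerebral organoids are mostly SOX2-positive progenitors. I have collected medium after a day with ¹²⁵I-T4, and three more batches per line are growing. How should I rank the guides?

Base the ranking on sonicates from the coming batches. Even control organoids this young may release no detectable T3, so medium could make a useless guide look like a complete knockdown. Progenitors may hold on to the hormone, although that is untested, and their deiodinase-3 may degrade it.

1. Harvest several pools per line on exactly day 20, since a developmental difference in activity could pass for knockdown.
2. Sonicate them in cold phosphate-EDTA-sucrose buffer, save some for a protein assay, and add dithiothreitol to 20 mM.
3. Incubate 75 µg protein at 37°C with freshly purified outer-ring tracer, 2 nM T4, and 10 nM unlabeled T3 to compete for deiodinase-3. Include tissue-free blanks. Pilot 1–3 hours in the control line, keeping conversion linear and below 20%.
4. Extract the entire reaction with two volumes of cold methanol, spin, and run radiochromatography.
5. Compute 2 × blank-corrected T3 fraction × total pmol T4 ÷ (mg protein × hours).

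Average pools within each batch and express each guide relative to its control. Choose the guide with consistently lowest activity, provided that the control is well above blank.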